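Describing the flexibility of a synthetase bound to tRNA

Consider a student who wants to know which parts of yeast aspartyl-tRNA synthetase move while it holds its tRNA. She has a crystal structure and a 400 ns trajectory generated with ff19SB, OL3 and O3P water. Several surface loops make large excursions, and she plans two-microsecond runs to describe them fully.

Extra movement counts as sampling only after structural damage has been excluded. O3P paired with these force fields can unravel protein structure, usually starting at loops, termini and metal sites. The student should calculate protein and RNA RMSD separately, locate the largest residue fluctuations and examine those regions visually.

Production calls for fixed-charge water. Even OPC, however, may disrupt intricate RNA folds and binding interfaces after 500 uneventful nanoseconds, although the interface evidence is thin. She should therefore record tertiary and interface contacts continuously in matched ff19SB/OL3/OPC and ff14SB/OL3/SPC/E simulations.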